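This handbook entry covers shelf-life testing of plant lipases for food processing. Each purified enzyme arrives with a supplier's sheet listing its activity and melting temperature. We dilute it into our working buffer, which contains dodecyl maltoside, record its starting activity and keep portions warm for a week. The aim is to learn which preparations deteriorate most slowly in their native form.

1. Check the buffer behind the supplier's melting temperature, because detergent can shift it substantially. The wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold appears to drop from about 49 °C to 37 °C in 0.75% CHAPS, which puts its hold near 25 °C.

2. Do not transfer that correction to a lipase. Evidence is sparse and mixed, and some enzymes gain stability in detergent.

3. Measure each enzyme's tryptophan fluorescence between 20 and 95 °C in working buffer, with and without dodecyl maltoside. This isolates the detergent's contribution.

4. Read the midpoint where the first transition in barycentric mean wavelength changes fastest. Later transitions occur after some structure is already lost.

5. Incubate 10–12 °C below the midpoint in complete buffer, staying beneath the onset. At the midpoint itself, about half the enzyme would begin the test unfolded.

6. Compare activity with −70 °C stock on days 0, 1, 3 and 7 to catch early heat damage. Keep the melting curve on file, since neither a clear solution nor activity after cooling proves continuous folding.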